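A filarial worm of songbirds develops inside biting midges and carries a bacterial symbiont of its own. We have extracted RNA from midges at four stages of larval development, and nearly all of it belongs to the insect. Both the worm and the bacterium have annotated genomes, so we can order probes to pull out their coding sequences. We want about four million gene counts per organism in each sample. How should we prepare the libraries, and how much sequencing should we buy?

Start with the molecules. Most total RNA is ribosomal, and capture enriches baited sequences without purifying them completely. When the wanted messages are scarce, even slight rRNA carryover can outnumber them.

A read counts only if it maps to the target and is assignable to a coding gene. Reads from repeated rRNA loci pass the first test but fail the second. For N reads, target-mapped fraction t, and coding fraction c, counts equal N × t × c. Therefore:

**N = desired counts / (t × c)**

For bacteria captured from total RNA, start with c = 0.9. That makes one shared library tempting, but it does not predict the worm's yield. For a eukaryote, assume only 0.2-0.3 from total RNA, with heavy multimapping rRNA, versus 0.45-0.55 after poly(A) selection. Use the low ends for scarce targets.

Selection can also raise t. Supposing t is 0.25 without it and 0.5 with it, four million worm counts require 4 million / (0.25 × 0.2) = 80 million reads, versus 4 million / (0.5 × 0.45), or about 18 million. The procedure follows.

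1. Split the RNA. Capture the worm from poly(A)-selected libraries and the bacterium from total RNA libraries. Share one total RNA library only if material is limiting, and skip selection for transcripts lacking tails.
2. Design baits from the counting annotation, because unbaited genes are largely lost. Screen against target and host rRNA, and exclude genes overlapping rRNA from counts. The carryover's cause is unsettled, so screening may not cure it.
3. Calculate N and add an allowance for duplicates.
4. Pilot the lowest-burden sample, since these fractions rest on thin evidence and labs' results are mixed. Map against all three genomes together, keeping multimappers, and measure target-mapped, coding, multimapping, and rRNA fractions. Recalculate N. If rRNA dominates an unselected library, consider rebuilding with selection.
5. Subsample the final reads to confirm that gene detection levels off.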